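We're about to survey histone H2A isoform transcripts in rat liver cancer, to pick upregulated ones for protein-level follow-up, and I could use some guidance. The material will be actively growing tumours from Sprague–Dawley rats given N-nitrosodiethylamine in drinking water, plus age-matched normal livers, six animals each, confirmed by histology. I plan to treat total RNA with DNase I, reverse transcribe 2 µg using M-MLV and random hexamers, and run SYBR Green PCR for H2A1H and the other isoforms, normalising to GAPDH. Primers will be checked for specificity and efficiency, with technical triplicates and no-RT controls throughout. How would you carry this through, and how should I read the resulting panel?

Your choice of random hexamers matters here, because most replication-dependent histone mRNAs end in a stem-loop and lack a poly(A) tail, so oligo(dT) would underrepresent them. These genes also lack introns, which makes your DNase step and no-RT controls the right protection against genomic signal.

The main interpretive risk is proliferation. Adult liver is almost quiescent, so growing tumours could easily contain several times more S-phase histone mRNA. If you measured H2A1H alone, that could pass for selective induction. Because you are measuring the other isoforms in the same cDNA, though, a general rise will show up as a shared shift. It cannot by itself single out one of a set of equally replication-dependent genes.

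GAPDH may also rise in glycolytic tumours. A twofold increase would halve every apparent fold change and could hide modest increases, but it cancels when you compare isoforms, leaving their ranking intact. Check its raw Cq at equal RNA input, and add a validated second reference if it shifts by around a cycle or more.

I would go ahead as planned. Dissect viable tumour, confirm RNA integrity, and reverse transcribe all samples together. Place primers in divergent regions, usually the untranslated ends, and sequence the products, since melt curves may not distinguish close paralogues. Look for no-RT signals at least five cycles later than the samples, especially in normal liver. Calculate efficiency-corrected expression for each animal, then report both the tumour-to-normal change and each isoform's change relative to the geometric mean of the replication-dependent set. Expect many to rise together, and prioritise those that are reasonably abundant and consistently exceed that shared rise. If H2A1H does, it is a good candidate, while if it only tracks the others, it probably reflects proliferation. Follow up by measuring each candidate's share of total H2A protein, ideally by mass spectrometry of distinguishing peptides.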